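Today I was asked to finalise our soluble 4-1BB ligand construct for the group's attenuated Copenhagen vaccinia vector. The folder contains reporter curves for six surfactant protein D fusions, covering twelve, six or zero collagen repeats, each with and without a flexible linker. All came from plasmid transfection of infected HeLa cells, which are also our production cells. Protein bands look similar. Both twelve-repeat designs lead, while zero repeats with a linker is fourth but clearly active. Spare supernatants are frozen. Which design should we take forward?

Both leaders contain collagen, and neither has ever been expressed from the viral genome. That matters because such fusions can look excellent after transfection and then be poorly produced by the recombinant, with cassette and cells unchanged. Taking the top two could give me the same failure twice.

Activity in the medium is roughly concentration multiplied by activity per unit protein. Today's similar bands don't guarantee similar concentrations later, and neither another screen nor a comparison at equal protein doses would settle that. So here is my plan.

1. I'll check that the zero-repeat constructs retain the N-terminal peptide and coiled coil for oligomerisation, with the linker between coil and ligand. The panel already covers the variations I need.
2. I'll shortlist the best twelve-repeat design and the zero-repeat linker design, and have both viruses built now, in parallel. This is the decision that counts most. I tentatively expect better expression without collagen.
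3. With sequence-verified, titred stocks, I'll infect HeLa cells side by side, matching multiplicity and harvest time, and repeat on separate days.
4. I'll titrate these harvests beside the frozen screening supernatants, scoring the dilution factor that reaches a fixed signal below saturation. Dividing the twelve-repeat score by the zero-repeat score in each setting will show whether the ratio falls below one.
5. I'll run a reducing immunoblot against a shared epitope. Faint bands would mean poor yield, while normal bands with little activity would suggest faulty function or assembly. A non-reducing blot would reveal only disulfide-linked multimers.
6. I'll choose on reproducible activity per volume from the recombinants, and confirm that replication matches the empty vector.

Concentrating expression in viral factories might hamper collagen production, but that is conjecture. The evidence covers just one fusion partner, so I won't discard our leader before seeing its output.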